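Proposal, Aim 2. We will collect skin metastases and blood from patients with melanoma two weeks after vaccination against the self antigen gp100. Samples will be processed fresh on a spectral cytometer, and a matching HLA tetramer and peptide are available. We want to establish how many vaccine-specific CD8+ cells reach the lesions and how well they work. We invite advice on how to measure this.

Review. This aim requires recognising cells after they have been through something that may change them. If that experience weakens the identifying signal, the altered cells get filed under another heading. Blood analysers do this to isolated neutrophils, which release the enzyme used to classify them and are then partly counted as monocytes.

Here, residence in a tumor could leave specific cells looking like tetramer-negative bystanders. That occurs in vaccinated mice, probably through low receptor density or affinity, and can outweigh the loss of IFN-γ production. Infiltration would be understated and competence overstated. In patients this is only a suspicion, and prolonged exhaustion could reverse the gap.

I would therefore avoid any functional fraction with tetramer counts beneath it. Divide each lesion and blood sample between unstimulated tetramer staining and five hours with about 1 µg/mL peptide, which can reveal weakly responsive cells. Present both background-subtracted frequencies, calling neither the total, and look for a tetramer deficit peculiar to lesions. For function, compare peptide sensitivity, IFN-γ per responding cell and CD107a exposure, remembering that patients' blood cells may also be partly impaired.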